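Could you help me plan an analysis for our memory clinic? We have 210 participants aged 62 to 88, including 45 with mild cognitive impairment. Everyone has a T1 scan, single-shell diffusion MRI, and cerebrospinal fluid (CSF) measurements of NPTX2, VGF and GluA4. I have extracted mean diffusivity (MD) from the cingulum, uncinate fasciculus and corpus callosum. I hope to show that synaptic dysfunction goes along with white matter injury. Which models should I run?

Most people would first regress MD on each protein, relying on a fractional anisotropy threshold and a white matter volume covariate to deal with atrophy. Both can leave a misleading association intact. Your participants will differ widely in ventricular size, and large ventricles may both dilute the proteins and contaminate tract voxels with CSF, whose diffusivity is about fourfold higher. The result would look just like your hypothesis. Here is what I would do.

1. Segment the T1 scans to obtain total ventricular volume and intracranial volume.
2. Fit ventricular volume ~ intracranial volume and save the standardized residual as V. Plot it against each protein and each tract's MD.
3. Fit MD ~ protein + age + sex + your other covariates, and then refit with V added, keeping exactly the same participants. This step matters most. Do it for all nine combinations, since one protein holding up does not clear the others.
4. Tabulate both protein coefficients, their confidence intervals, and the attenuation, 1 − (coefficient with V / coefficient without V). Judge the change in the estimate, because a p-value can cross your threshold merely through lost precision.
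5. Rerun the models without the 45 impaired participants to see which findings depend on them.

Where an estimate barely moves, describe the association as independent of ventricular size. Where it falls substantially, write that you cannot separate it from ventricular enlargement. Avoid declaring it an artifact, because neurodegeneration itself enlarges ventricles and V may absorb real signal.

The evidence behind this check is thin and does not establish the mechanism. You can probe contamination yourself by eroding the tract masks, and dilution by normalizing to a reference protein. If you later collect multi-shell data, free-water modeling offers another check on contamination.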